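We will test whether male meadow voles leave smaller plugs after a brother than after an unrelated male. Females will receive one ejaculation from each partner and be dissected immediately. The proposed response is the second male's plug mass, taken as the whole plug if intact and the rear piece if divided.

An apparent kinship effect could reflect misassigned material. In bank voles, intact plugs can be mixed, and split mixed plugs carry second-male protein in both pieces. Our own view is that the deposits fuse and then crack at a new place. Meadow voles might do likewise, so we will isotope-label one male per pair and assay both ends of every piece. Mixed plugs will be counted, with both males' masses entered as missing. We will test kinship on confirmed second-male plugs, using seminal vesicle mass, checked against single matings, only to index each male's usual plug size.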